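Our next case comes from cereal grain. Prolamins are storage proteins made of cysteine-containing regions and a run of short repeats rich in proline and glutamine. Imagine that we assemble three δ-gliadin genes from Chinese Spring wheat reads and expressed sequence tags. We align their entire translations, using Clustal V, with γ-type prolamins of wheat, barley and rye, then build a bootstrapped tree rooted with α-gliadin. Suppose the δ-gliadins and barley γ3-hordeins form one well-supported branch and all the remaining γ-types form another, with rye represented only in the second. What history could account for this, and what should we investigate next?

A branch uniting wheat and barley proteins, apart from other γ-types in those same species, suggests two gene lineages older than the species split. The question is whether the alignment could manufacture that pattern.

The main risk lies in the repeats. In a protein of roughly 300 residues, perhaps 100 are repetitive, against 150–180 in the cysteine-containing regions. One slippage event can add or remove several residues, and similar motifs can align without being homologous, so bootstrapping may reinforce a systematic error. However, at a rough neutral rate of 0.006 substitutions per site per million years, the approximately ten million years separating wheat and barley give only about 0.12 substitutions per site between orthologues. Even a duplication two or three times older would leave the nonrepetitive regions far from saturation. They should supply dozens of informative differences, which the repeats would have to oppose consistently. Distorted branch lengths are thus likelier than an invented grouping, although the α-gliadin root is less secure than the split itself.

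Rye's absence is weaker evidence. If a δ-type gene supplied 1% of prolamin transcripts, a sample of 100 would miss it about 37% of the time, and a silent copy would always be missed. Incomplete sampling could easily mimic loss.

The likeliest history is a duplication before wheat and barley diverged, with one lineage giving δ-gliadins and γ3-hordeins, and the other giving the remaining γ-types. Since rye is closer to wheat than barley is, its ancestor should have carried both, and its copy is now unsampled, inactive or deleted. The next step is to search rye genomic sequence, especially around Sec-1 on 1RS, for intact genes and pseudogenes. Comparing flanking genes, checking whether the three wheat sequences represent 1A, 1B and 1D, and rebuilding the tree without repeats would test the proposed orthology.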